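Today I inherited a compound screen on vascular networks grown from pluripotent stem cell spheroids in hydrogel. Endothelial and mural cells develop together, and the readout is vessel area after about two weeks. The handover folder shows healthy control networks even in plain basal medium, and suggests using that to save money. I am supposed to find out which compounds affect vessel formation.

Healthy controls do not tell me that drugs will act alike in both media. Basal networks assemble inside spheroids, whereas VEGF and FGF2 encourage outward sprouting. Notch inhibition can erase supplemented vessels while leaving basal area normal, so economizing could lose real hits. I will run everything with and without 50 ng/mL VEGF plus 20 ng/mL FGF2, judge each condition against its own vehicle, and keep hits from either. Since the evidence is limited, I will first check the sprouting difference in our line.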